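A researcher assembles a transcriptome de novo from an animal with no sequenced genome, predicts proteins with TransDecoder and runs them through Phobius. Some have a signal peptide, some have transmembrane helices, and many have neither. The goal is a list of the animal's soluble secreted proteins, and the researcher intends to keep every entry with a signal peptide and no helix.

**1. What would that list get wrong?**

It would omit secreted proteins that TransDecoder began upstream of their true start codon. The extra residues push the signal peptide inward, where Phobius can read its hydrophobic core as a transmembrane helix. Even open reading frames labeled complete can be affected.

**2. What should happen before filtering?**

Select proteins, including 5′-partial ones, with no signal peptide and a helix beginning within about 70 residues. Find the closest methionine upstream of that helix, delete everything before it and rerun Phobius. Accept the new start only if a signal peptide appears, and mark proteins lacking such a methionine as unresolved. Flag the rescues, merge them with the original positives, and then remove proteins with remaining helices.

**3. How far can the rescues be trusted?**

Error rates are unknown, and a trimmed membrane anchor can mimic a signal peptide. Check that homologs begin nearby and that a second predictor supports cleavage. The 70-residue window is untested, so widen it if rescues remain common at its edge.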